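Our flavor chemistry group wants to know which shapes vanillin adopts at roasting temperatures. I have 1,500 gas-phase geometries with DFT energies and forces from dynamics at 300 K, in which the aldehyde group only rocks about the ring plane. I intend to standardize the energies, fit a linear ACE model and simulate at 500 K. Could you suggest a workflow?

Leave out the standardization, because it subtracts the mean. ACE interactions disappear when atoms separate, so that choice assigns loose atoms the same energy as vanillin. It may improve test errors slightly, yet produce a false energy drop when the aldehyde twists further than it did in training.

Instead, compute free carbon, hydrogen and oxygen atoms in their ground spin states at your DFT level. Hold the one-body terms at those values, so that the interactions fit E_total − 8E0(C) − 8E0(H) − 3E0(O), along with the forces. Use no intercept, and supply raw energies if your package does the subtraction.

Include an inner cutoff for many-body functions and a low-degree pair basis for repulsion. Choose the smoothness penalty using both validation frames and wide DFT torsion and stretch scans.

The benefit for hot dynamics is inferred from scans, so check fresh ones and recompute snapshots from your 500 K run. Expect force errors to grow with temperature. Adding hotter training frames should reduce that growth without eliminating it.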